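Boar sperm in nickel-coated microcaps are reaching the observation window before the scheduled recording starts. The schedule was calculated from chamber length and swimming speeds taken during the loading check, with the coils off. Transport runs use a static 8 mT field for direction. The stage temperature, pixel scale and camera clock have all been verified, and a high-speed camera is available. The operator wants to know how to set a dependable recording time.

The likely cause is that the steering field also changes how the cells swim. A flagellum responds to the way its head is held, so the loading check may not represent transport. Bull sperm in iron-coated caps can move about 1.6 times faster in static fields of 5–10 mT without beating more often. Restraint of head yaw probably changes the waveform, although that explanation is inferred and the evidence is narrow.

As a temporary precaution, start recording before half the scheduled time has passed. Then measure the factor for boar sperm and nickel caps, since the bull value may not transfer.

1. Record every cap design at zero field and at 8 mT in the working medium. Collect three seconds at about 500 frames per second.
2. Smooth the tracks over about 0.1 seconds and calculate average path speed, v.
3. Obtain beat frequency, f, from tail curvature. If the tail is indistinct, subtract a moving average from the cap's orientation angle and locate the spectral peak, which also gives yaw amplitude.
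4. Compare f and distance per beat, v/f. A larger v/f at steady f fits the field effect, even if yaw falls only slightly. If f differs between designs, inspect how tightly their cavities hold the head.
5. Follow one swimmer while switching the coils on and off. Its speed should rise and fall reversibly.
6. Watch empty caps under the same field. Drift that appears with the field suggests magnetic pulling.
7. Reset the schedule using distance divided by field-on progress toward the window, because a helical track overstates useful speed.

Do not dismiss this cause because a drag simulation predicts only a few percent gain. A model with a prescribed beat excludes the flagellum's response. Repeat the calibration after changing viscosity, channel width, caps or field strength.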